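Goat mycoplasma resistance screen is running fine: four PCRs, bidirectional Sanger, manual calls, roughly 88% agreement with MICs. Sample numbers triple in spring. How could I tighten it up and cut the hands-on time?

I'd automate the calling first, then move to plates.

1. Use Geneious or Tracy to call variants against a reference, reviewing only mixed peaks, poor reads and new variants. Validate against your manual calls.
2. Add M13 tails, aim for one annealing temperature, and outsource cleanup and sequencing in 96-well plates.
3. Sequence one direction wherever your existing data show it covers the hotspots cleanly.
4. Sort the discordant 12% by drug, then repeat MIC and sequencing from the same cloned culture. Check for borderline MICs and mutations in just one rRNA operon, and send unexplained isolates for genome sequencing. If their fluoroquinolone MICs are high, search those genomes for a second, divergent parC carrying a mutation your primers miss. M. bovirhinis can have one, though goat species may not.

Before spring, get a quote for sequencing whole genomes throughout, since it may rival eight Sanger reads once labor is counted.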